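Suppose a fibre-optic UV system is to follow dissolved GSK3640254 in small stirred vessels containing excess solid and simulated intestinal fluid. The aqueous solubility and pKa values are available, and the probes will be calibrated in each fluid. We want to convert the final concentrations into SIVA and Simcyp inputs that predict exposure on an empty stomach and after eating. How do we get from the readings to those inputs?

Most people would fill the vessels with standard FaSSIF and FeSSIF, fit the readings and check against fed clinical exposure. For this drug, that check can pass while fasted exposure is overpredicted and the food effect understated.

To see where the choice of fluid enters, write the dissolved concentration as aqueous plus micellar drug:

S = Sn + Si + (B/W)(Kn × Sn + Ki × Si).

Here Sn and Si are the neutral and ionized aqueous concentrations at saturation at the vessel's pH. B and W are the molar concentrations of bile salt and water, and Kn and Ki are the micelle:water partition coefficients.

The expression has no term for oleic acid, yet adding it at the same bile salt concentration and pH roughly halves the fasted reading. Its effect can reach the model only through the fitted coefficients. The lipids must therefore be in the vessels, whichever detector is used.

1. Fill the fasted vessels with 3 mM total bile salt, 0.75 mM phosphatidylcholine, 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol, adjusted to pH 6.5.
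2. Fill the fed vessels with the same components at 15 mM, 3.75 mM, 6.5 mg/mL and 0.72 mg/mL, adjusted to about pH 5.
3. Record S after 24 hours at 37 °C.
4. Fit one Kn and one Ki across both conditions. Leave standard-media readings out, since the expression cannot distinguish fluids with the same B and pH.
5. Calculate fasted S from the fit and compare it with the probe's value, because high fed solubility near pH 5 may pull it upward.

The result remains an incomplete description of fed fluid. Together, the two lipids lower fed solubility severalfold near pH 5 and raise it severalfold at pH 6–7, and the fit misses that pH dependence. It does predict fasted exposure better, so carry this Kn and Ki into both simulations.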